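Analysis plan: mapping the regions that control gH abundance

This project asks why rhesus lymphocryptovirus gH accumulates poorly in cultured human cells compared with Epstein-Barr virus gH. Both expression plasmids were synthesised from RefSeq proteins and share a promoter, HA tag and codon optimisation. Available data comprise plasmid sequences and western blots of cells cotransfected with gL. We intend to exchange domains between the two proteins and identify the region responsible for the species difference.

The first stage will establish whether a species difference exists. The original rhesus reference carries a likely assembly error around residue 614, which preserves the reading frame, eliminates a cysteine and greatly lowers expression. Domain exchanges could map this artefact convincingly, and plasmid sequencing cannot expose it.

We will trace each record to its submission and obtain independently sequenced genomes, including the long-read sequence of the same rhesus strain. Each protein will be compared position by position with its independent version and several homologues. Percentage identity will not be an acceptance criterion. Disputed residues will follow the version supported by both independent reads and conservation.

Original rhesus gH, rhesus gH corrected only at that segment, and Epstein-Barr gH will then be expressed with gL. We will load equal total protein in dilution series and normalise unsaturated HA signals to total protein.

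Any recovery will be attributed to the corrected segment, without claiming disulfide loss, which remains untested. Domain exchanges will use the corrected gene and proceed only if a reproducible gap remains.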